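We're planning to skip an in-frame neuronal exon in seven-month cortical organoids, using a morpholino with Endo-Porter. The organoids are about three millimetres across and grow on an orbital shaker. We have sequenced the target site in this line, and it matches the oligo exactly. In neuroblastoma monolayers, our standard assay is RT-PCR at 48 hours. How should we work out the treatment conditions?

A sequence variant under the oligo is the obvious concern, but your sequencing excludes it.

I'd look harder at carrying a timetable from a brisk system into an unfamiliar one. Until enough time passes, slowness and failure give the same reading. Aged rat brain slices, for instance, seem poor at weakening their synapses four hours after cutting, but nearly match younger ones by six. If your organoids lag behind your monolayers in that way, a 48-hour test would undersell the oligo.

In mature retinal organoids, skipping from one 10 µM dose can build to about a third by week four, and weekly doses take it past half. Slow penetration and transcript replacement may contribute, but that is untested, so for cortical tissue it's only a suspicion.

To settle it, compare single and weekly 10 µM doses with age-matched control oligos, sampling at 48 hours and then weekly for at least four weeks. A slow response should show as a rising curve. Monitor lactate dehydrogenase release, and extend time or dosing before concentration, since retinal organoids suffer from 25 µM upward.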